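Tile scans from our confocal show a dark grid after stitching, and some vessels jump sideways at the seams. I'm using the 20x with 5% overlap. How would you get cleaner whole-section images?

I'd raise the overlap to 15% and apply a flat-field correction before stitching. The dark grid is almost certainly vignetting, while the jumping vessels suggest that 5% gives the software too little shared structure to align.

For the correction, image a uniform fluorescent slide or concentrated dye solution in each channel, with the same objective, zoom and pinhole as your sections. BaSiC in Fiji can also estimate the shading from your existing tiles, so you may be able to rescue those. Zooming to about 1.3 helps by excluding the dim edges, at the cost of more tiles.

Then stitch with computed overlap and linear blending, using Fiji's Grid/Collection plugin or your microscope software. Align on the channel with the most widespread detail, usually DAPI, and apply those positions to the others.

If vessels still jump, look at the pattern. The same sideways offset at every seam suggests that the scan and stage axes are misaligned, so set scan rotation to zero and ask for a stage calibration. Offsets that alternate by row suggest backlash, which acquiring every row in the same direction should reduce. Vessels that change shape across seams point to focus differences, so use a focus map or a short z-stack.

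Test on a 3 by 3 patch first, and always save the unstitched tiles.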